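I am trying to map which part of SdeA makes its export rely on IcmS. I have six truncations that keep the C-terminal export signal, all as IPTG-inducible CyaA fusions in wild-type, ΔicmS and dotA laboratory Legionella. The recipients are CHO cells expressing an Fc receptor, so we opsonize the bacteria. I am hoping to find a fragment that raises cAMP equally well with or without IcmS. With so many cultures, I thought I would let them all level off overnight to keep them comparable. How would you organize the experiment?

Change the overnight growth first, because it could hide the very fragment you want. When a ΔicmS culture levels off, the ClpAP protease degrades DotL, the coupling protein of the secretion system. A fragment that no longer needs the adaptor would still leave the mutant poorly, while the wild type beside it would keep a working apparatus. Use growing cultures instead. They already secrete through Dot/Icm, and your promoter provides the fusions.

Spend the first day finding your deadline. Take hourly samples of wild type and mutant from early exponential phase through to the plateau, record their densities, and probe equal amounts of cells for DotL. You must harvest while the two bands still match.

On the day of the assay, add IPTG to early exponential cultures, using a concentration that makes each fusion detectable and comparable between strains. Allow around 2.5 hours, which is a workable interval rather than an established best. Harvest in late exponential phase with density still climbing. If the timing is tight, induce sooner. Stagger your batches so that no flask overgrows while you handle the others.

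Wash and opsonize the bacteria, spin equal numbers onto the CHO cells, and extract cAMP an hour later. Put RalF, which is independent, and full-length SdeA in every batch. For each construct, compute:

Relative export = (ΔicmS cAMP − dotA cAMP) / (wild-type cAMP − dotA cAMP).

Look at RalF first. It should be about one, and intact SdeA should be far below that. Weak RalF export with even expression means you should suspect DotL loss and redo the batch earlier in growth. Once the controls pass, a truncation approaching one has lost its requirement, provided that its wild-type signal is well above background.

For confirmation, try that fragment in a strain whose DotL lacks the last 58 residues. This variant cannot bind IcmSW but remains stable, so an independent fragment should still be exported. Avoid internal binding-site deletions, which are still degraded when IcmS is absent.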